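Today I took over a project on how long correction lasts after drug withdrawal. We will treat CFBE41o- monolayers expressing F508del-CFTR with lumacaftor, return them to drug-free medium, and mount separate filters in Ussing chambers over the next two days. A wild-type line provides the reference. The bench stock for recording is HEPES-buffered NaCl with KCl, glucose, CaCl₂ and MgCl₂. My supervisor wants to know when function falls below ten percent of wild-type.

A fixed cutoff makes the size of the rescued current critical, and our bench stock is missing phosphate. Its absence can shrink lumacaftor-rescued current to around a third while leaving the wild-type denominator intact. My curve could cross ten percent too early, or start below it. Phosphate in the washout medium won't help once the filters are mounted.

Both half-chambers will therefore get 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ at every time point, with KCl reduced for the added 4.9 mM potassium. I'll keep calcium separate until mixing, set pH 7.4 at 37°C, and check for cloudiness. Apical sodium is essential to the effect, so sodium gluconate will provide my gradient.

Using identical baths throughout, I'll plot 100 × I(corrected)/I(wild-type) against time, where I is the CFTRinh-172-sensitive current, and overlay the vehicle curve.

I don't know how strongly this line responds, and the evidence overall is slim. At time zero, I'll test both genotypes with and without phosphate, keeping potassium, chloride and pH equal.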